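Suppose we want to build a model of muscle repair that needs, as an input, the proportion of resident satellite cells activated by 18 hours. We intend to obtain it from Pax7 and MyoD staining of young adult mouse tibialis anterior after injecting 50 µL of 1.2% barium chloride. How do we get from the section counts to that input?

Let N be the uninjured count per fibre, s the fraction still detectable, and a the activated fraction of those cells. Staining finds N × s × a activated cells, so the MyoD percentage gives only a and hides s. At 18 hours, s is roughly one half with 10 µL and far lower with 50 µL, leaving a to describe a small remnant. Therefore, inject 10 µL and measure N in uninjured controls. Estimate s and a within damaged regions, scoring spared patches separately. Enter both in the model, applying a only to the remaining cells.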